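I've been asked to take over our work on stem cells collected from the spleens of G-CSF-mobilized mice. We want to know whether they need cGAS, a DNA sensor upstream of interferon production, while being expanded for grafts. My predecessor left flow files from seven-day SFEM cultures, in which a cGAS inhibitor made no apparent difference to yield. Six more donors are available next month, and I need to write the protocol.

Above all, I must repeat the inhibition in polyvinyl alcohol (PVA) medium alongside SFEM. Albumin-containing cultures differentiate quickly and accumulate inflammatory cytokines, which may stand in for basal interferon signaling. Adding more drug could miss that dependence entirely.

1. I'll give every donor vehicle and inhibitor wells in both media. My PVA medium will be F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Lin−cKit+ cells go onto fibronectin at 100,000/ml under 5% oxygen. I'll exchange two-thirds of the medium every two to three days, replenishing the drug.

2. I'll find the lowest effective dose in PVA and confirm any effect with another inhibitor. APEX1 nuclease inhibition will be my control that should impair expansion in either medium.

3. To establish that the environments really differ, I'll measure lineage-positive cells and secreted CCL5, IL-1β and IFN-β.

4. On days 3 and 7, I'll count Lin−Sca-1+cKit+CD150+CD48− cells per well. Frequency alone could disguise a shrinking population.

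5. For each donor and medium, R is the inhibitor count divided by the vehicle count. I'll test log(R in PVA) − log(R in SFEM) against zero, with negative values meaning greater sensitivity in PVA.

6. To probe compensation, I'll add 160 ng/ml IFN-γ to inhibited and uninhibited PVA wells, normalize each to its cytokine-free counterpart, and look for a benefit unique to inhibited cells. Any rescue may be partial. Because interferon raises Sca-1, I'll also gate on EPCR+CD34−.

7. I'll assay interferon-response transcripts in both media. If they fall only in PVA, albumin might simply be binding the compound, so I'll need free-drug or target-engagement measurements.

I don't know that masking applies to cGAS or mobilized cells, and these media differ in more than albumin. My conclusions will be tied to the culture conditions, and any claim about graft function will need transplantation.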